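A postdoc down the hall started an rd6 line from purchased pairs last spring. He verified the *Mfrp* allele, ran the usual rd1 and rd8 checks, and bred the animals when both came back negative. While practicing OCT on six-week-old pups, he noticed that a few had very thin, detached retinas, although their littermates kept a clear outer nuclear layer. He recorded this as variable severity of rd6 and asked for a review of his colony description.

He should genotype the founders, current breeders and scanned pups for *Pde6b* rd10 before attributing this to rd6. MFRP loss alone should leave an outer nuclear layer at six weeks. Homozygous rd10 can erase it by then, and would appear in about a quarter of the offspring of two carriers. His negative rd1 check covered exon 7 only.

The test is a separate exon 13 PCR followed by Sanger sequencing of c.1678C>T. On the coding strand, homozygotes show only T, carriers show both C and T, and noncarriers show only C. If the severe pups are homozygous, he should rebuild from rd6 homozygotes lacking rd1, rd8 and rd10. Removing only the affected mice would leave carriers behind.

He should then image new litters at four and six weeks to catch anything the tests omit. If rd10 is absent, the next step is genome sequencing of affected and unaffected relatives. His description should not claim that detachment needs both mutations, since that would require mice with rd10 alone for comparison.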